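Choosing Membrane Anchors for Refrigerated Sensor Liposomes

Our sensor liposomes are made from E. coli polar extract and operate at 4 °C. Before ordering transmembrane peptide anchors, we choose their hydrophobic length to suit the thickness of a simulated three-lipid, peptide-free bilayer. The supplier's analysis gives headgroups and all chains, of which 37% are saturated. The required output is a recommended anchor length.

Simulating the three commonest lipids is customary, but it can over-order a cold bilayer, inflating thickness and favouring overlong anchors.

1. Keep saturation near 37%, including a lipid with two kinked chains, because excess saturation promotes gel.
2. Replace native 18:1 Δ11 with Δ9, and use cy17:0 cis-9,10 for cyclopropanated chains. Central kinks make up for the disorder that omitted minor chains supplied.
3. Before choosing a length, verify thickness against the complete mixture at 4 °C and several warmer temperatures. Other groups' findings vary, and roughly 0.02 nm of excess may remain.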